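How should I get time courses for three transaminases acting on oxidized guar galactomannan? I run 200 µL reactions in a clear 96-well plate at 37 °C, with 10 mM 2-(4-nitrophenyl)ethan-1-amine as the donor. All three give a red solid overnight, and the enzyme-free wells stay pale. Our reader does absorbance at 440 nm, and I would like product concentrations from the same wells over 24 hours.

Best answer: Seal fresh reactions with optically clear adhesive PCR film, read a baseline, and shake the plate upside down at 600 rpm with the liquid touching the adhesive. The red solid collects there as a transparent layer, whereas upright incubation gives an opaque, only semi-quantitative suspension.

At each time point, turn the plate upright, read at 440 nm through the attached film, and invert again. Never replace the film, because it holds your accumulated signal. Convert blank-corrected readings using identically handled 0.1–1.0 mM pyruvate standards reacted to completion, staying within that range.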